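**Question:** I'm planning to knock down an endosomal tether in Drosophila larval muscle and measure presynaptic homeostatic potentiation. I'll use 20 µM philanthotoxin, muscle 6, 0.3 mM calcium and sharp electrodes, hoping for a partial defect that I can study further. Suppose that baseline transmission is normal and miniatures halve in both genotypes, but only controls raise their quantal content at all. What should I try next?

**Best answer:** Most people would ask whether the toxin reached the knockdown's receptors, but halved miniatures would settle that.

I'd look instead at your reliance on one recording condition. A customary medium can lie comfortably within one candidate's operating range and outside another's, making the second seem less capable than it is. The photocatalyst deazaflavin suffers this way in DMSO-rich solvent chosen to dissolve its rivals. It oxidises the solvent and degrades faster, although it performs well in aqueous buffer.

Your controls tolerate 0.3 mM calcium, about a fifth of the assumed physiological level, but your knockdown might not. You could abandon a useful line, or conclude that its muscle never sends the homeostatic signal.

Some muscle-only knockdowns with normal baselines lose all potentiation at 0.3 mM and regain it at 1.5 mM. This is unexplained, and the evidence covers one pathway, so recovery isn't guaranteed.

Retest both genotypes at 1.5 mM, with and without toxin. Keep magnesium the same and use two-electrode voltage clamp, because large potentials sum nonlinearly. If compensation returns, locate the transition with 0.5, 0.7 and 1.0 mM. Then give toxin at 0.3 mM and record straight after moving to 1.5 mM. Full compensation would point to normal induction, with expression that now needs more calcium.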